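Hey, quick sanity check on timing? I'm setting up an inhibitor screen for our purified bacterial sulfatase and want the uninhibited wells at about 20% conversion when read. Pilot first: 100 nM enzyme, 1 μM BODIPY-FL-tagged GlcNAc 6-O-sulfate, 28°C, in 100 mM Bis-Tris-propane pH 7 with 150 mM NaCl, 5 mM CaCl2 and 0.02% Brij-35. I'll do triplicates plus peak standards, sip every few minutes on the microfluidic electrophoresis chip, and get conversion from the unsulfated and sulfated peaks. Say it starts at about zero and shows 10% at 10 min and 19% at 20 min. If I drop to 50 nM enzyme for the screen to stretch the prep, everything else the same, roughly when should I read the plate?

Half the enzyme should take twice as long, so about 40 minutes. Your pilot fits a simple first-order curve: 90% of the substrate remains at 10 minutes and 81% at 20, giving a rate constant of about 0.0105 per minute. At 50 nM that becomes about 0.0053 per minute, which puts 20% conversion at 42 minutes.

The scaling would be off if a good share of the product came from the substrate losing sulfate by itself, since that part wouldn't slow when you cut the enzyme, and your pilot doesn't list a no-enzyme well. But GlcNAc 6-O-sulfate is a primary alkyl sulfate ester, and those are extremely stable at pH 7 and 28°C. Hydrolysing them at a useful rate takes an enzyme or something like hot acid. To matter here, the background would need to reach several percent within an hour, which is many orders of magnitude too fast for that chemistry. Starting at about zero also tells you that the stock isn't carrying appreciable product.

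The curve gives no sign of the enzyme fading over the pilot either, since it converts the same fraction of remaining substrate in both intervals, and the Brij should limit adsorption at the lower concentration.

So the doubling holds. Read at about 42 minutes after starting the reaction; anywhere from 40 to 45 should give you roughly 19–21% in the uninhibited wells.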